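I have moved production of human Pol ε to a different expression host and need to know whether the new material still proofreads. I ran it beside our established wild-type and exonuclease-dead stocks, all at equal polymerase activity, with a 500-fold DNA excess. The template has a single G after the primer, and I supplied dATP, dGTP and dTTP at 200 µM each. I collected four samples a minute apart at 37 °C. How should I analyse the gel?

The natural first move is to compare the share of extended primers that reached full length, and that is right for your experiment. It would be misleading if you had withheld dGTP to stall the enzyme at C. There, normal human Pol ε tends to insert A and continue about as often as enzyme lacking its exonuclease. Your stall site is G, where proofreading should suppress read-through at the nucleotide concentration you used.

Go ahead and measure the stalled and full-length bands in each lane. Divide the full-length intensity by their sum and multiply by 100, leaving the unextended primer out. Look for growing product bands, plenty of spare primer and a steady percentage, then take the mean of the four samples. An upward drift would suggest rebinding and call for less enzyme or time.

Experience with this assay differs from lab to lab, so make sure your established wild type falls clearly below the dead stock. If the new material sits with that wild type, you can report that it retains proofreading under these conditions.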